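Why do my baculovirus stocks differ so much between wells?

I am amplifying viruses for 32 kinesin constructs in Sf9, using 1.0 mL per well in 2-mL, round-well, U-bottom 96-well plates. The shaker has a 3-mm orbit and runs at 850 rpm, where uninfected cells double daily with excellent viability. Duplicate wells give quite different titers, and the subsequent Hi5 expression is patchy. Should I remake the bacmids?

Raise the speed to 1,200 rpm before remaking anything, and use it for growth, transfection, amplification and expression. Your cells are probably settling.

Infection makes Sf9 swell, and 25% more diameter means roughly 60% faster sinking. Your thriving uninfected cultures therefore cannot vouch for the amplification step. Hi5 also tend to settle at 850 rpm, so both stages are suspect. Resist slowing down to spare infected cells from shear.

The recommendation rests on one laboratory's experience, with no established upper limit, so check it locally. Try 1,000, 1,200 and 1,400 rpm with Hi5 and visibly swollen Sf9 at your working volumes. Inspect the bottoms the moment the shaker stops. Count a sample of the upper liquid, resuspend, and count again. A rise means cells had settled. Pick a speed that gives no sediment, good viability and a dry seal.

Then repeat the amplification under a breathable seal at 27 °C and about 70% humidity, for four days at most. Question the bacmids only after comparing titers and yields with flasks.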